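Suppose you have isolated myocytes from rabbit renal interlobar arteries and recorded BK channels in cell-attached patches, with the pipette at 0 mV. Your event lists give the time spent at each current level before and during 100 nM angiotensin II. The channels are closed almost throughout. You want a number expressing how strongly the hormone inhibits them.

Start with what the patch reports. If j channels are open for time t_j in a record of length T, activity is NPo = Σ(j × t_j)/T.

At steady voltage, model this as f(c) × r, where f increases with cytosolic calcium c, and r is the fraction of activity spared by receptor signaling. The after-to-before ratio is then r × f(c_after)/f(c_before). Angiotensin raises calcium, so this ratio can approach one even when r is small. With so few resting openings, it is also very noisy.

Recovering r requires equal calcium in both periods and enough events to count. Chelation would equalize calcium but leave fewer events. It might also abolish the inhibition, an untested inference from the calcium requirement of cytosolic phospholipase A2.

The solution is to fix calcium high. Apply 1 µM ionomycin in saline containing 1.8 mM CaCl2, record until NPo settles, and add angiotensin on top. Inhibition is now 1 − r = 1 − NPo(ionomycin plus angiotensin)/NPo(ionomycin).

Test the assumptions by imaging calcium, watching unitary amplitude for voltage drift, and substituting vehicle to measure rundown. The answer applies to imposed high calcium and does not give the physiological size.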